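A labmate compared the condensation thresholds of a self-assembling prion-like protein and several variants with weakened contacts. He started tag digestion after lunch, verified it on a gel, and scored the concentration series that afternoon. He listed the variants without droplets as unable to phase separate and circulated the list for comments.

Incubate every series for at least 12 hours, sealed against evaporation and at constant temperature, then score them all at one shared time. Weakening a protein's contacts can postpone droplets until 10–12 hours after the tag is gone, even where the concentration is sufficient. An afternoon reading can thus make a slow variant look incapable, and it places no limit on that variant's threshold. Mark those entries as unresolved meanwhile. Proteins differ and half a day may not suffice, so inspect again after a full day, continuing if additional wells have condensed.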